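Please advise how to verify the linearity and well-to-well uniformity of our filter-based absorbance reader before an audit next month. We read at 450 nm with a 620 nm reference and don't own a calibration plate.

You can check both with tartrazine, which absorbs at 450 nm and negligibly at 620 nm. Write down acceptance limits first, using the manufacturer's specifications where available.

For linearity, prepare eight independent dilutions spanning about 0.1 to 3 OD in water with 0.05% Tween 20. Read 200 µL triplicates and subtract blanks. Reasonable limits are R² of at least 0.995 and points within 5% of expected.

For uniformity, fill a flat-bottomed plate with 200 µL per well at about 1 OD, aiming for a CV below 3%. Rotate it 180 degrees and reread. Patterns that follow the plate reflect pipetting or plastic, while those that stay put implicate the reader.

File signed raw data with your pipette certificates. If the audit requires traceable accuracy too, borrow a certified plate or book a service now.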